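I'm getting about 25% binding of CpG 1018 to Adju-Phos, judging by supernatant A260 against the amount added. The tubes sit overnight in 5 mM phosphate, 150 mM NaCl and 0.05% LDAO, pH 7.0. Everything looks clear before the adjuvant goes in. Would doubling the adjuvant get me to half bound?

Probably not, since Adju-Phos is negative and should bind little CpG. Your LDAO may be precipitating the oligo, which can happen invisibly even at pH 7 in saline. A control lacking only aluminum would lose CpG too.

Labs disagree and data are sparse, so run replicate aluminum-free tubes with and without LDAO through your overnight hold and spin. Calculate recovery as blank-corrected A260 with detergent divided by A260 without. Lower LDAO until that ratio is one within error. Then remeasure binding as 1 − (adjuvant supernatant A260/control A260).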